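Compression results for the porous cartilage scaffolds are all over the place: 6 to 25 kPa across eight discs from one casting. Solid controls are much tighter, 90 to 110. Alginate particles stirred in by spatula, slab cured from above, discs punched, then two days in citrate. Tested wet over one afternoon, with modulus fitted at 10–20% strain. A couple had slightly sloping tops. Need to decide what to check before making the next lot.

My best bet is uneven porosity from spatula mixing, settling or trapped air. The tight solid controls argue against the chemistry or the instrument, though particles could also scatter light and leave the underside undercured.

I'll start with the existing curves, because that costs nothing. Sloping tops and a misjudged contact point can shift the 10–20% window considerably on soft discs. I'll rezero at a small, consistent preload, use each disc's measured dimensions, flag the two sloping ones and plot modulus against test order to catch drying.

If the spread survives, I'll halve the stiffest and softest discs vertically and compare them. Different pore fractions or a particle-rich bottom layer would implicate mixing or settling, while a tacky underside would suggest poor cure. Intact particles in the center would mean incomplete leaching, which I can confirm by seeing whether another stiff disc softens after a day in fresh citrate.

For the next lot, I'll weigh the drained particles, mix for a fixed time, spin out bubbles and cast promptly between plates with spacers, curing from both sides. I'll record each punch position, leach with daily changes, equilibrate in PBS and test submerged in random order. If position still predicts stiffness, I'll switch to individual molds with particles packed tightly enough that they can't settle.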